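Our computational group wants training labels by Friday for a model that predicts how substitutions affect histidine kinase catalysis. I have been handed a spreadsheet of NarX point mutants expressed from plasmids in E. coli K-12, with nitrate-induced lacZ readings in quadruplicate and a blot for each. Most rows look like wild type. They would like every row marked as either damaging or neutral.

The model will learn whatever my labels mean, and these readings only tell me whether enough regulator was phosphorylated to induce lacZ. A severely impaired NarX might manage that. Marking all the normal rows neutral could teach the model that real catalytic damage is harmless. Quadruplicates make the output precise and blots show that protein is present, but neither supplies a rate.

So a neutral label needs an autophosphorylation assay. I'll purify the normal-looking variants first, along with wild type and a control whose acceptor histidine is changed to alanine. Equal amounts get [γ-32P]ATP, with sampling inside the wild-type linear range, in at least three runs. After SDS-PAGE, I'll divide background-subtracted radioactivity by Coomassie signal, fit against time, and express each slope relative to wild type.

I'll provisionally call anything below half damaging, provided that cutoff clears the variation among wild-type preparations. Variants whose confidence intervals cross it stay out of training.

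On Friday, unassayed normal rows will read "sufficient for reporter control; kinase contribution undetermined."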